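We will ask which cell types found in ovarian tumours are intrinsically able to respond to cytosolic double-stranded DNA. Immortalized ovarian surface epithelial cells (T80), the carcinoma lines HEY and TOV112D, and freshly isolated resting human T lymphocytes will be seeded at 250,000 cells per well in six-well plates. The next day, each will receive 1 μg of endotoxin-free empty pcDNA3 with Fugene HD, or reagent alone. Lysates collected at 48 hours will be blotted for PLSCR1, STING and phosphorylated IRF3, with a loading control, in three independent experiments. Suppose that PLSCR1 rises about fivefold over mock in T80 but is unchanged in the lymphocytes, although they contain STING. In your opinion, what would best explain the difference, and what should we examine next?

Before I can interpret an unchanged PLSCR1 band, I need to know that DNA reached the cytosol. Fugene HD complexes work well on many adherent lines, which endocytose them and release some DNA from endosomes. Resting T cells are small, nonadherent and poor at taking up such complexes, and they are notoriously refractory to this kind of reagent. As a rough estimate, I would expect delivery to tens of percent of T80 cells but around one percent or fewer of the lymphocytes. That gap is easily enough to turn a fivefold induction into a flat bulk blot. The reagent-only control cannot reveal it, and finding STING says nothing about whether cGAS ever met DNA.

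I also wonder whether the readout could miss a response. PLSCR1 is interferon-inducible and thus several steps from sensing, while IRF3 phosphorylation usually peaks within hours and may have faded by 48 hours. That weakens a negative phospho-IRF3 result, although I consider it secondary to delivery.

My best explanation is therefore that the lymphocytes were barely transfected, so the experiment would not establish an intrinsic inability to respond. I would next measure delivery in all four cell types using labelled plasmid, with microscopy to distinguish internal DNA from surface-bound complexes. A GFP plasmid helps too, but also requires nuclear entry and expression. I would then nucleofect the resting T cells, alongside a pulse-only control and similarly treated T80, without preactivating them. I would check viability, blot phospho-STING and phospho-IRF3 at roughly 2 to 6 hours, measure IFNB1 RNA, and follow PLSCR1 later. A permeable human STING agonist such as diABZI would test the downstream pathway, and interferon-β would test whether PLSCR1 is inducible. Only if verified delivery still produced no response would I pursue a real sensing defect, starting with cGAS.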